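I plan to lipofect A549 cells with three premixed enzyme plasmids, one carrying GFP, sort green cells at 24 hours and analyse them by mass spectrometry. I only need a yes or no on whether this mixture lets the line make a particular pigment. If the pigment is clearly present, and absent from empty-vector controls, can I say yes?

You are selecting on one component of a set, which lets incompletely equipped cells into the sample and lowers its average output. That will probably happen here, since only about half of expressing cells show all of three lipofected plasmids. To measure yield per complete cell, you would need a reporter on each.

But your question is only whether production is possible. Cells missing an enzyme can weaken the signal, but that dilution cannot create pigment. A clear positive therefore stands, whatever fraction of the cells contributed.

So you can say yes. Sort on GFP as planned, run the controls alongside, and report that the mixture enables pigment production.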